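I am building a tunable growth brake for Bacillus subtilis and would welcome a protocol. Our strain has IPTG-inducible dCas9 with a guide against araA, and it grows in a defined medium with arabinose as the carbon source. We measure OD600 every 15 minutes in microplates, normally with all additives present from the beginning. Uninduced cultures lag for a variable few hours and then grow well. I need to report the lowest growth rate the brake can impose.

Make the time of induction your main variable. Because AraA is required to feed on arabinose, having IPTG present from the beginning could understate your brake. Applying it to cells that have just entered exponential growth can yield a minimum rate little more than half as high. This rests on limited evidence from Pseudomonas, and the mechanism is unsettled, so try both in Bacillus.

Wash uninduced exponential cells and split them among wells receiving IPTG immediately, later or never. Treat a non-targeting strain identically. Since your lag varies, trigger the later addition from the live curve, when ln(OD) first forms a rising straight line. Use the same final dose, and match volumes with water.

At that moment, log2(expected plateau OD / present OD) should be above three, using blank-corrected values. With less room, arabinose may run out before the old enzyme is diluted. A very stable enzyme can need over six doublings.

Record for at least 24 hours. Report the lowest post-induction slope of ln(corrected OD) from short moving windows, at densities where the non-targeting strain still grows freely. Final OD may show no difference.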